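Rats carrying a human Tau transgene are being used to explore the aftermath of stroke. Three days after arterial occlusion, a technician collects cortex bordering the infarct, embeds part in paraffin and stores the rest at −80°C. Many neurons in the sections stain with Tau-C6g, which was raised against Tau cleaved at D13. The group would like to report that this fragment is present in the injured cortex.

**Question 1. What weakens the proposed claim?**

The stain may be marking something else. Tau-C6g labels paraffin-embedded mouse brain that has no epitope for it. That evidence is limited and may not carry over to rats, so the group should check that injured epitope-free cortex stays blank and that preadsorption with cleaved Tau abolishes labelling.

**Question 2. Which experiment would be more convincing?**

An SDS-PAGE immunoblot adds size information and a known cleavage product. Incubate roughly 200 ng of recombinant human Tau with 330 ng of active Caspase-6 for one and four hours at 37°C. Choose a Tau-C6g dilution that sees this digest but not intact Tau, then probe about 20 µg of each cortical lysate alongside both. Accept a band of Tau's size only if epitope-free brain, such as Tau-knockout tissue, lacks it.

**Question 3. Suppose only the recombinant digest gives a band. What follows?**

The reagents work, but cleavage in the rats remains undecided. Tau-C6g can fail to recognize brain-derived Tau even after deliberate digestion. Running Caspase-6-treated Tau from the transgenic rats would test for that failure.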